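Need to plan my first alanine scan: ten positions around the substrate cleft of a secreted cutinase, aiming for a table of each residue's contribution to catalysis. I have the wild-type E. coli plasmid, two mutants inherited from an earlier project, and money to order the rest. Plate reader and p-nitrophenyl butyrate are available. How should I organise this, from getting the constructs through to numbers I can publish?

Make every variant in one identical background and measure it alongside wild type.

1. Sequence all three existing plasmids completely. Remake the inherited mutants if their vector, tag, signal peptide or codons differ.
2. Order the rest as mutagenesis of your plasmid, plus a catalytic serine to alanine control to reveal background esterase activity.
3. Pilot wild type and choose one expression temperature by specific activity, scaling up poor producers under those same conditions. Codons and temperature may affect how a disulfide-bonded enzyme folds, mimicking a mutation's effect. Purify three independent cultures per variant, including wild type in every batch. Use separate resin to prevent carryover.
4. Check purity, concentration and melting temperature to identify destabilised mutants. None proves full activity, so titrate active sites with a p-nitrophenyl phosphonate inhibitor or report your constants as apparent.
5. Assay at 25 °C in 50 mM phosphate, pH 7.5, using eight substrate concentrations from roughly 0.02 to 2 mM, avoiding cloudiness. Keep acetonitrile constant at about 2%, and dilute the substrate just before use because it hydrolyses spontaneously.
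6. Start near 1 nM enzyme, using more for weak mutants. Read initial rates at 405 nm, subtract matching blanks, and calibrate with p-nitrophenol in the same buffer and volume.
7. Fit each prep separately and report kcat, Km and kcat/Km with standard deviations. Without saturation, report only kcat/Km.

Express each effect as RT times the natural log of the wild-type to mutant kcat/Km ratio. These energies aren't necessarily additive and apply to this substrate, so test a polyester before making claims about cutin.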